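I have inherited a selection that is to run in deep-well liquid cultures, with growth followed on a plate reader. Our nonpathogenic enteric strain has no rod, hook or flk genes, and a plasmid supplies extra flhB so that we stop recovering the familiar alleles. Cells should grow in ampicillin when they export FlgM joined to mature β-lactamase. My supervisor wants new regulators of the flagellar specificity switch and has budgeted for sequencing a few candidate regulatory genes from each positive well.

What does a cloudy well tell me? Only that the enzyme got out of the cytoplasm. The plasmid hides recessive flhB mutants, so perhaps half my survivors will be secY (prl) mutants, whose Sec channel accepts proteins without signal peptides. Their reporter and flagellar genes would read as unchanged. A regulator panel would also miss damaged export pores, so I need a different plan.

1. I will start at least ten independent cultures and challenge about a billion cells from each, keeping plasmid flhB expressed. Bile-salt agar with 15 µg/mL ampicillin is a starting point for plates, but I must calibrate both broth and agar against our parent. I will streak positive wells, replica-plate away background, and keep large and small colonies.

2. I will delete fliP in every isolate, which is the test that matters most. If resistance survives, I will sequence secY and look for deletions joining the flgA signal peptide to the reporter. Linkage to markers near secY, flhBAE and fliE–fliR can speed the sorting.

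3. In the rest, I will sequence fliQ, fliP and fliR, and separately delete fliK and restore flk. Either change should stop late export in a pore mutant, whereas mutants lacking FlhB's cleaved domain do not need FliK. I must not read FliK dependence as evidence of a structure, since a sluggish pore probably just gives FliK time to act on FlhB.

4. I will measure ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in rodless strains. Most pore mutants should score low, but a normal value excludes nothing.

5. If one allele recurs across cultures and proves recessive, I will supply that wild-type gene too and select again.

The expected proportions rest on little evidence and may shift with broth or species, so I will count my own classes. I will also describe slow transit as an inference.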